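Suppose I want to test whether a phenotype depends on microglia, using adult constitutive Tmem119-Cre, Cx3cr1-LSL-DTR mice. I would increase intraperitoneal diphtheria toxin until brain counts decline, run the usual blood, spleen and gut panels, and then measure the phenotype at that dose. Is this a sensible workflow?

It leaves out an organ that responds before the brain does. Lung interstitial macrophages are depleted by 50 ng, when microglia are still spared. At 500 ng, microglia decline by day 3, but you also lose those macrophages and some lung monocytes. Clean panels elsewhere cannot exclude this, so build the experiment around it.

1. At 24 hours, count lung interstitial macrophages (CD11b-positive, CD64-positive), resolving them from monocytes (CD64-negative) and alveolar macrophages (CD11c-high). Examine Cx3cr1-expressing cells in other organs relevant to your question too.
2. Measure the phenotype after 50 ng as well as your working dose, giving receptor-negative littermates each dose. This comparison is a starting point whose reliability has not been demonstrated.
3. Confirm that low-dose mice lose the lung cells on day 1 and retain microglia on day 3 and at the endpoint.

A receptor-dependent phenotype at 50 ng arises without microglial loss. One requiring the higher dose may still reflect monocytes or heavier lung depletion. If your claim demands that microglia alone are removed, validate a more selective method first.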